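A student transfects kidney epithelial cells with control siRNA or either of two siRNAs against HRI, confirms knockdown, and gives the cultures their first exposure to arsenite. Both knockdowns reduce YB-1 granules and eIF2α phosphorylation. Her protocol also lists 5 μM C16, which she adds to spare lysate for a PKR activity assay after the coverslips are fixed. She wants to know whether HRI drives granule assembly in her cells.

**1. When can C16 complicate the interpretation of granule loss?**

It can do so when living cells receive it. An hour of pretreatment at 5 μM can nearly eliminate granules without reducing eIF2α phosphorylation, even with arsenite, which signals mainly through HRI. Like actinomycin D, it sends nuclear HuR and TIA-1 into the cytoplasm. That shift accompanies suppression, so drug experiments call for measuring the nuclear to cytoplasmic HuR ratio.

**2. Does that concern apply to these coverslips?**

It does not, because C16 touched only lysate. The imaged cells received no inhibitor and had no earlier arsenite exposure. She can compare knockdown and control cultures directly, without adding a C16 dose series or washout.

**3. What should she conclude?**

She should take the usual reading, that HRI supports arsenite-induced assembly, consistent with its role in phosphorylating eIF2α. Both readouts fall together, and agreement between two siRNAs makes an off-target explanation less likely. She can report granule signal and phosphorylated over total eIF2α across independent cultures, alongside her knockdown confirmation.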